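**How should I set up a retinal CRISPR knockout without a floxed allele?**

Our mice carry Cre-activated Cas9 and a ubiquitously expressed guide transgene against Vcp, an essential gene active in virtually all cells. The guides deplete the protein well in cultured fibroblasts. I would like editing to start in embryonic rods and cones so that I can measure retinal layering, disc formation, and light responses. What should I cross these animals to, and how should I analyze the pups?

Cross them to BAC-Crx-Cre, the 219-kb bacterial artificial chromosome line. Your guides are everywhere, so Cre alone determines where Vcp gets cut, just as it would with a floxed allele.

The tempting alternative is the 12-kb promoter Crx-Cre. It would also switch Cas9 on permanently in the pigment epithelium and some brain regions. Disrupting an essential gene with that driver can give outer nuclear layer whorls, stunting, malocclusion, and early death. With the BAC line, layers and body size can stay normal even though outer segments never form. Your conclusion about layering could thus depend on the driver, while light responses look poor with both.

Work through the following steps.

1. Ask the supplier to verify which construct you are receiving.
2. Map its activity with a tdTomato reporter. Require signal in photoreceptors and none in pigment epithelium, and note any in bipolar cells, which also express Crx.
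3. Breed pups carrying Cre, Cas9, and guides. A hemizygous Cre parent and a mate homozygous for the other two components give about half experimental pups and half Cre-negative controls.
4. Stain sections for VCP. Editing can be mosaic, and protein from inner retinal cells can swamp the loss in a whole-retina lysate.
5. Collect nine-day-old eyes to evaluate the layers by light microscopy and the basal bodies, connecting cilia, and nascent discs by electron microscopy.
6. Run electroretinograms at about 15 days, with more histology at about 17 days. Waiting a month confounds failed development with degeneration.

If you see whorls, small pups, or bad teeth, test other tissues for editing before interpreting the retina. If you see nothing, check editing efficiency and possible compensation. Healthy animals with partial loss do not prove specificity.

This advice extrapolates from one floxed gene pair. Epithelial deletion is only a plausible explanation for the whorls, and shorter promoter fragments were not assessed, so do run the reporter cross yourself.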